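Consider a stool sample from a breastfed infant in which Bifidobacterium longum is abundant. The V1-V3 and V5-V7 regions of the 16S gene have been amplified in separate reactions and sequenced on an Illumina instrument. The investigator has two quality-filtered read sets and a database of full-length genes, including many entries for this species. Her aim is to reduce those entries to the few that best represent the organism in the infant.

The investigator should analyse each region by itself as well as both together, and compare how well each analysis resolves B. longum.

It is tempting to use only the combined analysis, as though it kept just the entries common to two lists. A mixture model such as SMURF actually fits read counts, expecting each reference to contribute equally wherever it amplifies. When PCR favours a species in one region, the model may assign the excess to additional references predicted to amplify in that region alone. Erroneous reads can also support nearly identical entries. Resolution improves on average, yet perhaps a third to a half of species may do better with their best single region. Evidence for that fraction is thin, and using more regions can bring much larger gains, so make the comparison on the sample itself.

1. Construct a database matched to the primers and read length, tolerating two mismatches in each primer.
2. Remove reads below 0.01% of the regional total, and exclude references with perfect primer matches but no reads in that region. Low depth can eliminate a rare, real taxon at this step.
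3. Holding settings constant, reconstruct the entire community from V1-V3, from V5-V7, and from both.
4. In each result, find all groups of indistinguishable references classified as B. longum. Differing gene copies and errors can scatter one organism beyond its largest group.
5. Apportion each group's frequency equally to its members, and normalize within the species to obtain p. Compute the ambiguity, exp(−Σ p ln p). Five equally weighted references give a value of five.
6. Report the three ambiguities, and take the candidates from the lowest as provisional.

When a single region wins, inspect the species' counts in both regions and look for references added by the joint fit that amplify in just one. Selecting the narrowest result has not been validated, so test its candidates against the other region's reads and, where feasible, a full-length Sanger sequence from an isolate. None of the runs can recover a sequence that the database lacks.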